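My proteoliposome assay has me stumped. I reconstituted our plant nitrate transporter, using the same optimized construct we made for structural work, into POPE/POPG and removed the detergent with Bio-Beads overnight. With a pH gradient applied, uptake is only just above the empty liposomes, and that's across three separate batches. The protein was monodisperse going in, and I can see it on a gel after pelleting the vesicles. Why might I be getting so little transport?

My first suspect is the construct. Optimization for structural work often favors one conformation or removes regulatory regions, so a monodisperse protein can be nearly inactive.

1. Test the construct against wild type, reconstituted side by side or in oocytes with labeled nitrate at pH 5.5. If only wild type works, restore truncations and mutations separately.
2. The vesicles may lose their gradient through residual detergent. Trap pyranine inside and check that the pH difference lasts through your assay, particularly in vesicles containing protein. If it collapses, use three or four changes of fresh Bio-Beads. LMNG is hard to remove, so switch to DDM or DM if applicable.
3. Charge buildup may stall uptake, since proton-coupled nitrate transport is usually electrogenic. For a symporter, use pH 7.5 inside and 5.5 outside, with high internal potassium, low external potassium and about 1 µM valinomycin. A CLC antiporter needs the acidic side inside.
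4. The protein may not be inserted, because aggregates pellet too. Float the vesicles through sucrose, and if the protein stays at the bottom, reconstitute into preformed, detergent-destabilized liposomes at about 1:100 protein to lipid by weight.

Do the pyranine and valinomycin tests while you make wild type, as they take an afternoon. If wild type is also inactive in tight vesicles, try soybean polar lipids and titrate nitrate up to 10 mM, since some family members have millimolar Km values.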